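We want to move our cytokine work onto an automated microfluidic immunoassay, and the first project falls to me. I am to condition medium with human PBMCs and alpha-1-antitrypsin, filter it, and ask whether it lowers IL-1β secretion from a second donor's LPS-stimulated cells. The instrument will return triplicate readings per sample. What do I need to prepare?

The protein source matters most, whatever reads the samples. Native Zemaira makes inhibitory filtrate. Matching its dose with Prolastin, oxidized Zemaira, or recombinant or affinity-purified protein gives no detectable inhibition. Free Cys232 is probably behind this, but another oxidation-sensitive trait might be, so I can't select by thiol content. An alternative would first have to prove itself alongside Zemaira in several donors. I'll treat the cells with native Zemaira at 4 mg/ml for 30 minutes, filter at 3 kDa, and include PBS and cell-free controls.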